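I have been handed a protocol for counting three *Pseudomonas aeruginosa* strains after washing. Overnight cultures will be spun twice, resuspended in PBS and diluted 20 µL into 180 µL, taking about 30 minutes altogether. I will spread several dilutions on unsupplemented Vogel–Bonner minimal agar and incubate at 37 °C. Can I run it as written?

The wait before plating catches my eye, since earlier conditions can leave cells alive yet underperforming. Overcrowded melanoma cells make poorer tumours despite high viability, probably because they have matured.

For this species, half an hour in PBS can sharply lower colony counts on LB-triclosan agar, unequally among strains, and so invent differences between cultures. But that loss needs both the buffer and the subsequent triclosan challenge. PBS alone doesn't measurably lower counts over this time.

My plates contain no triclosan. Vogel–Bonner agar selects by metabolism, and recovers PBS-exposed cultures as well as plain LB does. The protocol is ready, and I will wash, dilute and plate as written.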